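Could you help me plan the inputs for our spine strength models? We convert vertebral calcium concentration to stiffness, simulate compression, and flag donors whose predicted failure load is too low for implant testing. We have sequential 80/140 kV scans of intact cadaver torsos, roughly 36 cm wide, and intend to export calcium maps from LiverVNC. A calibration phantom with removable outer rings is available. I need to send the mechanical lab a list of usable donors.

Most people would measure calcium's dual-energy ratio in the largest ring, type it in and leave everything else alone. However, the default iodine beam-hardening correction treats that number as head-sized and adjusts it again. Expect unsubtracted mineral and concentrations about one fifth low, which would weaken your simulated vertebrae and exclude suitable donors. A head-sized entry also fails, because calcium varies less with size than iodine.

Start by scanning several concentrations with and without the rings, and take the slope of 80 kV against 140 kV HU. Sequential slopes can increase with diameter, whereas split-filter slopes can decrease, with corrected images saturating in either direction. This knowledge rests on one scanner, so establish your trend before judging the bias, and don't simply scale the maps up.

Next, use the torso-sized slope with the correction disabled and basis materials suited to the background. Build the enhancement-to-concentration curve at that size. Once the virtual non-contrast inserts agree with the calcium-free insert at all concentrations, export the maps and compute failure loads.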